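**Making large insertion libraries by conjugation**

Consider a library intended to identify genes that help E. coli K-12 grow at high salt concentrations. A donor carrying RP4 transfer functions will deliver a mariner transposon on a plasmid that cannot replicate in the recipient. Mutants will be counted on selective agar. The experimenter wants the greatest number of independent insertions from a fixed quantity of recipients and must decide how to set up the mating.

The customary approach is to supply donors in excess and measure the fraction of recovered recipients that carry an insertion. However, ten donors per recipient leave far fewer colony-forming E. coli than an equal mixture does, and the number of mutants can fall. A fraction calculated among survivors gives no warning.

The damage, called lethal zygosis, comes from the donor's transfer machinery. Affected cells probably die, although some may only stop growing. Intact RP4 protects its new host through trbK, an entry exclusion gene that blocks repeated mating. Standard suicide vectors lack it, so the most useful step is to restore it before adding donors.

1. Place trbK inside the transposon. Use the constitutive promoter BBa_J23108 and a ribosome-binding site designed for 50,000 arbitrary units in the De Novo DNA calculator.
2. Wash donors and recipients free of antibiotics, and mix them at ten donors per recipient.
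3. Incubate the mixture on LB agar at 30°C for 5 hours, including any supplement the donor requires.
4. Resuspend the cells in a known volume. Plate dilutions on medium that counterselects donors, both with and without the transposon's antibiotic.
5. Calculate edited and total recipients per mating as colonies × dilution factor × suspension volume ÷ plated volume.
6. Plate the remaining cells under selection, pool the colonies and sequence the insertion junctions. Count unique sites, since several colonies can descend from one mutant.

At 10:1, expect about thirty times more edited cells than an ordinary vector provides. They form a smaller fraction of the survivors, so ranking vectors by percentage would select the wrong one. The gain is not established at higher ratios.

Every mutant keeps trbK, which could alter fitness or obstruct a later RP4 mating. If the ordinary vector already gives enough clones, keep it. When yield limits the library, use the trbK version.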